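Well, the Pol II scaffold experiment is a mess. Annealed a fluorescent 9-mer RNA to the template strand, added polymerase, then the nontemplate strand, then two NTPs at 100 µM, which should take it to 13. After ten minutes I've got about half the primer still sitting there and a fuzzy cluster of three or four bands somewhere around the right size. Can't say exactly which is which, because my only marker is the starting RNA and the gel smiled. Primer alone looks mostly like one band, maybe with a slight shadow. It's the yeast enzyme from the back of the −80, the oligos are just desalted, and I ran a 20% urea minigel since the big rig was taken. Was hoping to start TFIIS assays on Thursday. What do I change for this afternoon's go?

Fix the readout first, because you may have a workable reaction on an unreadable gel. Get the big rig if possible. Otherwise, prerun the minigel, flush the wells, lower the voltage and load 2 to 3 µL in the middle lanes, all in matching buffer.

From one assembly, run no NTP, the first NTP alone, both at 10 µM for one and five minutes, and a chase with all four at 500 µM. Include primer alone. The single-NTP lane gives you a marker, and the gentler conditions reduce misincorporation.

Primer that survives the chase is most likely unassembled, which is common. Anneal with twofold excess template, cooling slowly from 45 °C, add two to three times as much polymerase as RNA for ten minutes, then excess nontemplate strand. If doubling the enzyme helps, active polymerase is limiting, so try another aliquot.

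Bands beyond 13 that grow with time suggest misincorporation or contaminated NTPs, so keep reactions short and use fresh stocks. Shorter bands that chase are just incomplete extension. A shadow that follows every product suggests truncated RNA, so order purified oligos today or gel purify yours.

Thursday is realistic if you get one dominant band that chases. If free primer persists, immobilize the complexes through a polymerase tag or biotinylated nontemplate strand and wash, since it could obscure TFIIS cleavage products.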